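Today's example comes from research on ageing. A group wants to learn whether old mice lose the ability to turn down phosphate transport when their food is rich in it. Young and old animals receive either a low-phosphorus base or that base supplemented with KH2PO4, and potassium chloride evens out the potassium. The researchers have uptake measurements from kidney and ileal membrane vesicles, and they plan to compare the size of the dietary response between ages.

Dihydrogen phosphate is an acid, so every dose of it is also a dose of protons. Chloride salts, whether of potassium or sodium, cannot control for that. These old mice might be responding differently to phosphate, to acid, or to both.

The remedy is to mix dibasic with monobasic phosphate. Take the dibasic molar share as 1/(1 + 10^(pKa − pH)), using a pKa near 7, which means roughly three parts to two at pH 7.2. Stir each finished food, base included, into water in the same proportions, and adjust until the pH readings coincide. Then rebalance sodium and potassium, keep meal and sampling times alike, and examine urine pH and blood bicarbonate for any remaining acid load.

Be especially wary if gut uptake climbs. In rats, that paradox has appeared with acidic food and has not carried over to pH-matched food. The evidence is limited and mixed, and mice may differ, so feed both formulations alongside the base yourselves. You can credit phosphate with the climb only if both produce it.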